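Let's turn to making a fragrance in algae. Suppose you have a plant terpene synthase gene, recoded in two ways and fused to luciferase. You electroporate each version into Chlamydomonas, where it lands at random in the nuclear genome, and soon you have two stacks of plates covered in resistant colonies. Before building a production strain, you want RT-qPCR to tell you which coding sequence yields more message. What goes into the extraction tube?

Many of you will say everything, to average over insertion sites. But surviving the antibiotic doesn't mean a colony expresses your gene. Sometimes four in five do, and sometimes fewer than one in twenty. Mix a few expressers into a silent crowd and their message can sink into background, pulling your ratio toward one. Luciferase, being sensitive and specific, may still show a difference, and you could wrongly credit translation.

So find the expressers first. Assay the same number of random clones per version, say 160. Subtract the parental luminescence, divide by chlorophyll fluorescence, and count positives. If they make up about a third or less, retest the five strongest per version and extract DNase-treated RNA from those. Take transgene Cq minus reference Cq, subtract the same quantity for the control version, and you have ΔΔCq. Your fold change is 2^(−ΔΔCq).

You have now compared the best clones, so say that, and give the fraction expressing too. This advice has a narrow evidence base, and labs' experiences differ. Test it by running an unscreened pool alongside.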